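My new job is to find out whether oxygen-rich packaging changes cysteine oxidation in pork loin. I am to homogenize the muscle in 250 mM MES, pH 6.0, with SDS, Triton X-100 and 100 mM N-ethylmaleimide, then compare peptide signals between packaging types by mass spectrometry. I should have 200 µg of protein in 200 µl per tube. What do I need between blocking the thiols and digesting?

I need the detergents out, so I'll use SP3 capture on carboxylate magnetic beads. My instinct is to neutralize first, but that would be a wasted step. Albumin and mouse lysate bind well from this pH 6.0 mixture, and the lysate does so even with this much N-ethylmaleimide. The workflow handles mouse muscle, and mine is mammalian muscle in the same buffer. I'll leave the pH alone, add 40 µl of beads at 50 µg/µl and 400 µl of absolute ethanol, mix, pull the beads aside and wash twice with 80% ethanol.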